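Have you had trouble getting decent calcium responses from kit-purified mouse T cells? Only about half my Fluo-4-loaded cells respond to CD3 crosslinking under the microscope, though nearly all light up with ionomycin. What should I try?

I'd look at the crosslinking first, then at whether the silent cells are really T cells. Ionomycin shows that the dye loaded, but it lights up contaminating cells too.

Try coating with biotinylated anti-CD3 (2C11, 5 to 10 µg/ml) for 15 minutes on ice, washing, rewarming, and adding 10 to 20 µg/ml streptavidin after a minute of baseline. Including biotinylated anti-CD4 or anti-CD8 usually strengthens the response. If you use a secondary antibody instead, it must recognise Armenian hamster IgG. Image at 37°C in buffer with 1 to 2 mM calcium, every two to three seconds for ten minutes, to catch brief and late responses.

Check purity by flow, or add labelled anti-Thy1.2 (for B6 or BALB/c) after recording and image the same field. If the nonresponders are negative, improve the purification or score only positive cells.

If they are T cells, rest them for an hour in warm medium and load lightly, with 1 to 2 µM Fluo-4 AM for 30 minutes at room temperature, followed by a wash and 20 minutes for de-esterification. Excess dye buffers small signals. Keep illumination low, and watch for bright baselines, since poly-L-lysine can trigger cells early.

As a fallback, drop the cells onto anti-CD3-coated glass while recording and time each response from contact.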